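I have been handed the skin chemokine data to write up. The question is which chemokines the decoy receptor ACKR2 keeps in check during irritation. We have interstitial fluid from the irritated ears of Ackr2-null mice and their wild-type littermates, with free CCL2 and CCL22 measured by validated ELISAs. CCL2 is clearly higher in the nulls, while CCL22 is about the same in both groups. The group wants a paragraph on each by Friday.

Can I take the flat CCL22 at face value? I would hesitate if the decoy had been blocked with an antibody. An antibody can dislodge one ligand and leave another attached, even at overlapping sites, so an unchanged level might only mean that nothing came off. I would then need to preload the receptor with each chemokine and see whether the antibody removed it.

These mice lack the gene, though. There is no ACKR2 for CCL22 to stay bound to, so a displacement assay has nothing to test. The ordinary comparison is the right one.

I will treat each mouse as one replicate, compare log concentrations between genotypes, and report the null-to-wild-type ratio with its confidence interval for each chemokine. The CCL2 paragraph will say that the result supports ACKR2 limiting free CCL2 in irritated skin. The other will say that losing ACKR2 did not detectably change free CCL22 under these conditions, perhaps because the receptor handles little of it or because other routes clear it quickly. I can start writing today.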